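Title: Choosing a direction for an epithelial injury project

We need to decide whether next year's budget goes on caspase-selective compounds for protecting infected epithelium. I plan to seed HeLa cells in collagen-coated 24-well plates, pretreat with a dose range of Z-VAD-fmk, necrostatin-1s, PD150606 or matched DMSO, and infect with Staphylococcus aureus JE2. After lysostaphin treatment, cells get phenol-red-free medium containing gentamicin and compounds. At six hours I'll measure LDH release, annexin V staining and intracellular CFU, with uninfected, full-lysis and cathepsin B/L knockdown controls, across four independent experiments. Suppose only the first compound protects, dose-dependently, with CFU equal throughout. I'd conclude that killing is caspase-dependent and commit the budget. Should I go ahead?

The budget would rest on protection by Z-VAD-fmk, so I want to know what else could produce that result. Equal CFU argues against reduced invasion or bacterial killing, and matched DMSO covers the solvent. The negative necrostatin-1s and PD150606 results weigh against RIPK1 and calpains, but don't positively identify caspases. Neither do the readouts, since LDH reports membrane rupture and annexin V also stains ruptured cells.

Selectivity is the harder question. Z-VAD-fmk carries a reactive fluoromethyl ketone that can also inactivate papain-like cysteine proteases. Your cathepsin B/L knockdowns address the obvious host examples, but the bacterium brings its own. JE2 secretes staphopains, which have a papain-like fold, and staphopain A can contribute to killing epithelial cells from within. A cell-permeable inhibitor could plausibly reach it there.

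If Z-VAD-fmk inhibited staphopain A, I'd expect dose-dependent protection, potentially unchanged CFU, and no protection from necrostatin-1s or cathepsin knockdown. PD150606 would probably miss it too, being directed at calpain. That is the same pattern you would read as caspase dependence. I don't know whether the inhibition is strong enough at your doses, and staphopain could itself act upstream of caspases, but nothing here separates those possibilities. Caspase-selective compounds might therefore lack the very activity that protected the cells.

I'd run the experiment but hold the budget for two additions. First, disable caspases genetically, using caspase-3/7 double knockout and a separate caspase-4 knockout, and ask whether protection is reproduced and whether Z-VAD-fmk still adds any. Second, test your Z-VAD-fmk doses directly against purified staphopain A. I'd commit only if caspase loss protects and accounts for most of the drug's effect. I'm unsure which mechanism will win, but confident that the present result alone carries a real risk of funding the wrong target.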